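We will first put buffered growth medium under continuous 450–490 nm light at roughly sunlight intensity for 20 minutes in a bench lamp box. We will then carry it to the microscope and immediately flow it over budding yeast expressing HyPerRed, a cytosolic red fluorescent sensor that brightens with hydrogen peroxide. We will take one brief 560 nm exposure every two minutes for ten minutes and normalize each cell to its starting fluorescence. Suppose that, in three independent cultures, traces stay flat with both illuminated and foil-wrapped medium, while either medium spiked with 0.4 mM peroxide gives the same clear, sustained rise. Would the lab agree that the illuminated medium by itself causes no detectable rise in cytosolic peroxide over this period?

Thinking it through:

Blue light can generate peroxide in medium containing riboflavin, so a flat trace deserves a moment's thought about whether a real rise could have slipped past. Loss during the walk to the microscope is one possibility. Singlet oxygen and hydroxyl radicals would vanish almost as soon as the lamp went off, but hydrogen peroxide generally lasts far longer than an immediate transfer takes. Anything too fleeting to reach the cells also falls outside a claim about what the medium does by itself.

The illuminated medium might instead blunt the sensor, for example by acidifying the cytosol, since HyPerRed is sensitive to pH. Or it might consume peroxide before the cells see it. Either effect, if substantial, should change the response to the spike, and you get the same sustained rise in both media. A pH shift would also have to cancel a peroxide signal at every time point in three cultures, which is implausible.

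Bleaching could in principle offset a slow rise, but about six brief exposures give little opportunity, and the foil-wrapped traces would then drift downward. Flavins barely absorb at 560 nm, so the imaging is also unlikely to generate peroxide in the control medium and erase a difference. Nor should two-minute sampling miss much, because the cells remain bathed in the medium and the spike shows a response that persists across frames.

Finally, yeast could clear a small peroxide load before the sensor responds, and a 0.4 mM spike does not establish the smallest detectable dose. That would matter if you claimed the medium contained no peroxide or caused no stress. You are claiming only that cytosolic peroxide does not detectably rise, which remains true if the cells keep up with it.

Yes, I would agree, and with good confidence. Those results would show that the illuminated medium by itself causes no rise detectable with HyPerRed over those ten minutes, so go ahead as planned.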